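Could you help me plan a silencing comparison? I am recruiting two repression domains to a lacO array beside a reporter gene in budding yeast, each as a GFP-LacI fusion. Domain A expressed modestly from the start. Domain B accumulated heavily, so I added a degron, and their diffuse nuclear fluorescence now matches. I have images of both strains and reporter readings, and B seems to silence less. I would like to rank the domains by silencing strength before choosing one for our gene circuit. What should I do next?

Rebuild B before ranking anything, because matching diffuse fluorescence does not match the amount recruited. Degrading a bound molecule empties its operator, so Kd,app = (koff + kdeg)/kon, using the dissociation, degradation and association rate constants. LacI dissociates slowly, and a degron can cut its occupancy tenfold or more. B may simply be missing from the array.

Make both fusions stable and use weak promoters. This matters most. Next, place the tags at LacI's C-terminus, away from its DNA-binding domain, and use symmetric operators. Each can help severalfold. Nucleosome exclusion offers less than twofold and can wait.

Then measure binding separately for each fusion.

1. Image a range of expression levels with identical settings, including unlabelled cells to subtract autofluorescence.
2. In each cell, integrate the background-subtracted spot and a surrounding nuclear ring.
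3. Find the plateau where the spot stops brightening as background rises. Take this as N molecules, two per operator.
4. Calculate free concentration as C = N × (ring intensity/plateau intensity)/(ring area × depth of field × Avogadro's number), with the volume in litres.
5. Fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ), letting n vary. If every cell is saturated, report only an upper bound on Kd,app.
6. Choose the lowest expression near saturation for each fusion, and repeat the reporter measurements there.

Check that the plateau scales with operator number and that your concentrations agree with tagged proteins of known abundance. A plateau that represents a partly filled array will inflate the estimated Kd.

Do not rescue the existing readings with a half-life correction. The size of the penalty is known only for one degron on LacI in yeast, and direct interference may contribute. You can measure yours by comparing stable and degron-tagged B at matched background. If B still silences less with both arrays full, you have grounds to prefer A.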